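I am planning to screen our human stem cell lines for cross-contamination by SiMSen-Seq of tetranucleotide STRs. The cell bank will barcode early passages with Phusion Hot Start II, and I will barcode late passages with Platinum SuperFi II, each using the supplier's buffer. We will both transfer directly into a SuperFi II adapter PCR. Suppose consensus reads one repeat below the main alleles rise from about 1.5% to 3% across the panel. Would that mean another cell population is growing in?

I should expect a rise of that size even in an unchanged culture. Those positions collect n−1 stutter from strand slippage, and in this assay barcoding with the SuperFi II system gives about twice as much as the Phusion system. Both enzymes proofread and have a DNA-binding domain, but that doesn't make their stutter equal. The cause could lie in the enzymes or in their buffers, so I must treat each pair as a unit.

Consensus won't rescue the comparison. It reduces stutter about threefold and, on average, leaves the ratio where it was. I need both passages prepared alike.

First, I'll obtain early-passage DNA and barcode it alongside the late passage and a known single-source control, all in replicate. Each 10 µL reaction will hold 1 ng DNA, 0.1 U Phusion Hot Start II, its 1X buffer, 2.5 mM MgCl₂, 0.5 M L-carnitine, 0.2 mM dNTPs and 40–100 nM of each primer.

Second, I'll denature for 3 min at 98 °C, run four rounds of 10 s at 98 °C, 6 min at 59 °C and 30 s at 72 °C, and end with 30 s at 72 °C. I'll carry 8 µL into a 25 µL SuperFi II adapter reaction for 27 cycles, using the same lots throughout.

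Third, I'll score n−1 reads relative to their parent alleles before and after consensus, along with the fraction of reads assigned to STRs. The control should average roughly 5% stutter in raw reads and 1–2% in consensus.

Fourth, I'll barcode that same early-passage DNA with SuperFi II, keeping the adapter mix fixed, to see how much the reagent switch adds in my hands.

If the rise disappears with matched preparation, it gives me no reason to discard the line. I'll investigate a second population if the excess persists or foreign alleles appear where stutter can't explain them.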